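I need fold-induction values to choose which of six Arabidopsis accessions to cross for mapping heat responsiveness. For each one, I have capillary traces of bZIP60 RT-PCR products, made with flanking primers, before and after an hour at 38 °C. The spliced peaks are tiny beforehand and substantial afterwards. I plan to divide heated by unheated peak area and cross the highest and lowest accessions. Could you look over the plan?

Your choice of parents rests on the denominators, and those may contain no real splicing. Unspliced bZIP60 can generate a small spliced-size peak during PCR, probably because of its double hairpin. That barely changes a heated value but can make up an entire unheated one, so your ranking could reflect artifact levels.

Rerun the samples alongside replicate genomic DNA from each accession, with similar unspliced input and identical PCR conditions. Subtract that signal before comparing anything, and require samples to exceed its mean by three standard deviations.

Check linearity with template dilutions. If seeing the small peak saturates the unspliced one, avoid percentages. Process a dilution series of in vitro transcribed spliced RNA like the samples, then calculate copies per microgram as N × D/m − B. Here N is interpolated copies, D is cDNA dilution, m is micrograms of RNA, and B is genomic background in matching units.

Where a baseline misses the threshold, report no splicing detected above background and give no fold value. Choose parents by the increase in corrected copies after heating instead.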